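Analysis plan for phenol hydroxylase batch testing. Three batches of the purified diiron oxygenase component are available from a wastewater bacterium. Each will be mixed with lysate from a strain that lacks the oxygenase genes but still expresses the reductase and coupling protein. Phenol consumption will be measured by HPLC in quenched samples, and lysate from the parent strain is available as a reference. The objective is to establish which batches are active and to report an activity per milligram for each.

Each batch should be titrated around 0.1 mg of oxygenase per mg of lysate protein, and none should be rejected on a single high dose. The deletion lysate offers a fixed supply of partner proteins. Oxygenase in excess probably binds them in incomplete complexes, so the total rate can fall as more is added. As little as 0.25 mg per mg may conceal an active batch. These ratios are borrowed from limited work on isoprene monooxygenase, and the mechanism is unconfirmed, so the usable range will be determined here.

1. Lysate protein will be quantified and held at 3.3 mg/mL, using one pool throughout. No alkyne treatment is needed because this strain has no oxygenase component to inactivate.
2. Each batch will be tested at approximately 0.08, 0.17, 0.33 and 0.66 mg/mL.
3. Controls will comprise buffer, deletion lysate alone, parent lysate alone and parent lysate with the top dose. Slower consumption in the supplemented parent lysate will indicate inhibition by the preparation.
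4. Mixtures will be equilibrated at 30 °C with a fixed phenol concentration and started with NADH. Samples will be quenched every 3 minutes through 15 minutes, and rates will be taken from the linear part of each time course.
5. Rate will be plotted against dose. Apparent specific activity will equal (supplemented rate − deletion lysate rate) / mg of oxygenase, calculated within the proportional region only. Points on a plateau or decline will be shown but not averaged in, since they would understate activity.
6. Negative batches will be retested at lower doses or with equimolar purified coupling protein, retaining lysate as the reductase source. Persistent negatives will be examined for two irons per αβγ unit and for loss of the small subunit.

Reported values will apply to this lysate pool, because they also reflect its partner content.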